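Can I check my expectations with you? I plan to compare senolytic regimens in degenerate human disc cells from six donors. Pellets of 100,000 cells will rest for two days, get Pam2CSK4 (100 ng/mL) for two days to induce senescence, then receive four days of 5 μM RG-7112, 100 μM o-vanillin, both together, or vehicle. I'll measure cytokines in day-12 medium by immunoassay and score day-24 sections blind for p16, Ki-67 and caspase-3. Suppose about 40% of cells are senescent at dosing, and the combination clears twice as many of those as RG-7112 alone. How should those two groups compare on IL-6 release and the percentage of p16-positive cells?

Start with 40 senescent cells per 100. If, for illustration, RG-7112 clears 10 and the combination 20, that leaves 30/90 versus 20/80, or roughly 33% versus 25% before regrowth. Fewer senescent cells should also release less IL-6.

Could general toxicity be fooling us? It would lower IL-6, but killing healthy cells pushes the p16 percentage up. Erasing that gap would take losing about a third of them, which nothing here suggests, and your Ki-67 and caspase-3 sections would help reveal it. Besides, the extra senescent clearance is your premise.

So the combination should give lower IL-6 and a lower p16-positive percentage than RG-7112 alone, though neither need be halved.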